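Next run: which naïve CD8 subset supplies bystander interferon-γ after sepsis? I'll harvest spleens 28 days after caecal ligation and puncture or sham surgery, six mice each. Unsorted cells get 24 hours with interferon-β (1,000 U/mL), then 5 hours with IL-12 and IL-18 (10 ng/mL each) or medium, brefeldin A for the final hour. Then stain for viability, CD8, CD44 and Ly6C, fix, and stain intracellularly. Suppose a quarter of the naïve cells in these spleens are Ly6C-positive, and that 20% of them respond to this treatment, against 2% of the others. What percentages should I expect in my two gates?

Let's follow 100 naïve cells. We start with 25 Ly6C-positive cells, giving five responders, and 75 negative cells, giving 1.5. Our gates read 20% and 2% only if cells keep their labels.

But type I interferon strongly induces Ly6C on naïve CD8 cells, and 24 hours at 1,000 U/mL should convert many of the negatives before we stain. If half convert, regardless of responsiveness, the positive gate holds 62.5 cells and 5.75 responders, or about 9%. If nearly all convert, it approaches the overall 6.5%.

Would our comparisons cancel this? The medium wells also received interferon-β, so their Ly6C profile will look reassuringly similar. Sham cells will convert too, but from a potentially different starting mixture, so their dilution need not match.

We should therefore expect roughly 7–10% in an enlarged Ly6C-positive gate, and about 2% or less in a shrunken negative gate, with the exact values depending on conversion. That understates the true tenfold difference and cannot identify the starting subset. To recover 20% and 2%, we should sort CD44-low CD8 cells by Ly6C before treatment, label them distinguishably, and return them to the splenocyte culture. Staining fresh and interferon-treated aliquots will show how far the marker moves.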